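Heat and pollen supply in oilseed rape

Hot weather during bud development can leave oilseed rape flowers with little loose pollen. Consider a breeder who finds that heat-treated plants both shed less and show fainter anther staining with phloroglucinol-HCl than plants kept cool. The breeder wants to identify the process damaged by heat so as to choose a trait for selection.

The usual first move is to select for redder anthers, assuming that heat reduces lignin and keeps them closed. This may target the wrong process. The colour depends largely on coniferaldehyde residues and can fade while the wall remains lignified and functional. Meanwhile, pollen may be aborting inside.

Examine at least three plants from each treatment. Prepare toluidine blue sections from late buds and fresh flowers, matching developmental stages, and record septum and stomium opening. Treat intact anthers with Alexander stain to distinguish purple grains containing cytoplasm from empty green walls. Finally, compare endothecium autofluorescence in cleared anthers at constant settings, with excitation at 405 nm and detection at 420–530 nm. A preserved signal suggests that lignin composition has changed.

If pollen sits in anthers that open late or never, select for reliable opening. If opening is normal and the grains have collapsed, select for pollen survival. Evidence that the stain can mislead about opening is limited, so let these direct observations decide the matter for this crop.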